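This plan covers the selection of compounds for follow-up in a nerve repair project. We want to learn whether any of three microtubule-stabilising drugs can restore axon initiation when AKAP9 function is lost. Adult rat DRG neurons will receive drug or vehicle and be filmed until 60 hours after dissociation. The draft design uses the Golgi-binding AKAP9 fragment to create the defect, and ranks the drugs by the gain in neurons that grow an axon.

Sixty hours is well beyond the fragment's useful window of roughly 24–36 hours. It reduces later viability, so a drug that merely keeps cells alive could rank first. We will create the defect with fluorescently marked AKAP9 CRISPR knockout, delivered before plating, which acts soon enough to block initiation throughout filming. Before ranking, we will confirm depletion by staining at 48 hours and check survival against non-targeting controls in every arm. Rescue will be the drug-minus-vehicle difference, per rat, in the fraction of viable, initially axonless knockout neurons that initiate.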